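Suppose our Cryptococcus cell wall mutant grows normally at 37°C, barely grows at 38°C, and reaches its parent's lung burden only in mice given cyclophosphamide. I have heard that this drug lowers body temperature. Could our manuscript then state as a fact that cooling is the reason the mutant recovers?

No. Lung burden reflects growth minus killing. Healthy mice approach 38°C nightly, and cyclophosphamide cools them by about 1°C, which could restore growth. Crediting cooling alone assumes that killing stays unchanged, yet the drug also suppresses immunity. Even for Histoplasma pmt2, where this pattern is known, cooling is only the likely cause.

For Cryptococcus, record core temperatures day and night in treated and control mice. If only controls reach restrictive temperatures, write that cooling probably explains the recovery, and name immunosuppression as a possible alternative.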